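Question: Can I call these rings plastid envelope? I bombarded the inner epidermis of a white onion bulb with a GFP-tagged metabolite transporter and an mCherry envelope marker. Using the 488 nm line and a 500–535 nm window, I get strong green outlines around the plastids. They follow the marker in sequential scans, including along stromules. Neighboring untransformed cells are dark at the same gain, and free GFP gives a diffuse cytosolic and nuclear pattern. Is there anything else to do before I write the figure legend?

Best answer: Yes, envelope localization is the reasonable reading, and you can go ahead with the usual colocalization analysis.

Outlines like these are a problem in green tissue. There, chloroplasts can emit enough light in the GFP window to appear ringed without any tag, and overlap with a marker cannot tell you what is glowing. You would need lifetime or spectral evidence before naming the envelope. Your sample, however, is the inner epidermis of a white bulb. Its plastids are leucoplasts, which lack the photosynthetic pigments of chloroplasts, so that source of false rings is absent. Your dark neighboring cells already cover ordinary background.

Choose unsaturated optical sections from several independent bombardments, plot both channels along lines crossing the plastids, and show that the peaks fall together. Include the free GFP image so readers can see how surrounding cytosol differs from your outlines. In the legend, say that the fusion colocalizes with a plastid envelope marker in onion epidermis. Leave inner versus outer membrane open, because a conventional confocal cannot resolve the two.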